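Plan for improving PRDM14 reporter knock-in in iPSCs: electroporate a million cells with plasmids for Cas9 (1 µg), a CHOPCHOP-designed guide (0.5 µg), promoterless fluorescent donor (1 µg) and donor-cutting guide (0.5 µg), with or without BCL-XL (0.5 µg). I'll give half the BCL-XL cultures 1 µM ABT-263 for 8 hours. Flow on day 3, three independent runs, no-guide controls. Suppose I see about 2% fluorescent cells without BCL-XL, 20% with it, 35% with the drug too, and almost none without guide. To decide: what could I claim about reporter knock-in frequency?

Let's follow the donor. Once inside a cell, it can stay episomal, be degraded or be cut out and integrated. Without a promoter it should stay essentially dark unless it joins an expressed gene, and the no-guide result supports that. PRDM14 is active in iPSCs, so correct insertion should light up by day 3.

Could it land elsewhere? BCL-XL rescues heavily transfected cells, which may suffer more off-target cutting, and our no-guide control cannot see that. But fluorescence would generally require insertion into an expressed gene in the right orientation and frame, without matching homology arms. Explaining an 18-point gain that way would take implausibly efficient capture. Silent off-target mutations matter for choosing clones, but barely affect this count. At PRDM14 itself, some donor could enter by end joining, so fluorescence doesn't guarantee two perfect junctions.

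Now we follow the cells to the cytometer, where the dead ones drop out. BCL-XL preserves plasmid-bearing cells, and ABT-263 preferentially removes those with little protection. That changes the denominator substantially, so a higher percentage needn't mean more edited cells or faster repair.

We can claim that reporter knock-in frequency among surviving day-3 cells, measured by fluorescence, rises about tenfold with BCL-XL, from 2% to 20%, and reaches 35% with ABT-263, a further 1.75-fold. We should report viable fluorescent cells per million electroporated alongside this, and sequence both junctions in sorted cells or clones before calling the insertions precise.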